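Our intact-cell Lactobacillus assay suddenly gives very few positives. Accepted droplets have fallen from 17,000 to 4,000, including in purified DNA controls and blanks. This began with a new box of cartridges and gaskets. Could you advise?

The new cartridges or gaskets are the likeliest cause, since the blanks and DNA controls are affected too. Losing droplets alone would cut your positives about fourfold, so the cells may be fine.

Generate droplets from blank mix using all four combinations of old and new cartridges and gaskets, borrowing another lot if necessary. Keep the oil and supermix constant, compare the droplet layers, then cycle and read them.

1. If the loss follows the gaskets, they are probably leaking. Check the part number and seating, and replace them if it persists.
2. If it follows the cartridges, switch lots and send the supplier your comparison with a replacement request.
3. If every combination gives a thin layer, open fresh oil matched to your supermix. On a manual QX200, load 20 µL of sample before 70 µL of oil, and fill all eight positions.
4. If the layers look normal but all counts are low, suspect transfer or reading. Pipette the 40 µL slowly, check the foil seal, then prime the reader. Call for service if good consumables still fail.

Rerun wells with fewer than 10,000 droplets, freezing washed cell pellets if samples can't wait (freezing may lyse some, so plan on extracting DNA). Only revisit cell lysis if copies per microlitre remain low after droplet counts and DNA controls recover.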